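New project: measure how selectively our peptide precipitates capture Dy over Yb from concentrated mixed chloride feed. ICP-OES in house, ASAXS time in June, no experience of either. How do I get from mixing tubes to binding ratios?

Get the binding ratios from ICP-OES, and save ASAXS for where the metal sits in a few selected samples. Digest the pellets, because uptake barely changes the concentration of a strong feed.

Start with triplicate 1 mL mixtures containing 1 mM peptide and 5 mM each of Dy and Yb in 50 mM MES at pH 5.5 to 6, then work toward your real feed. Avoid phosphate, check the pH after mixing, and include peptide-free blanks to catch inorganic precipitation. Compare one hour with overnight to establish equilibration.

Spin in preweighed tubes at about 15,000 g for 15 minutes. Keep the supernatant and weigh each pellet wet and dry, so you can subtract metal in the trapped liquid without rinsing off bound ions. Digest in hot concentrated nitric acid in a fume hood, then dilute to about 2% acid and 0.1 to 10 mg/L metal. Use acid-matched standards and two lines per element, starting with Dy 353.170 and Yb 328.937 nm. Pellet plus supernatant should recover 95 to 105% of the feed.

Divide moles of each bound metal by moles of precipitated peptide, measured by UV depletion if it absorbs, or by amino acid analysis of a parallel pellet. The separation factor is Dy/Yb in the corrected pellet divided by Dy/Yb in the supernatant, so values above one favor Dy. If trapped feed dominates the pellet's metal, use centrifugal filtration to drain it better.

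For June, request about 20 energies from 200 eV to a few eV below each L3 edge, at 7790 eV for Dy and 8944 eV for Yb. You also need absorption scans, absolute intensities and matching supernatants as backgrounds. Each metal's contrast changes sharply near its own edge, so fitting all energies together estimates its amount and distribution. Send the beamline scientist your feed composition now, since concentrated chlorides absorb strongly and the signal may be only a few percent.

Aggregates may accumulate salt that survives background subtraction, and a homogeneous fit counts it as bound, which can greatly inflate the ratios. At each edge, model intermixed peptide-metal complex, peptide-free lanthanide chloride and water, and take the ratio from the complex alone. Scattering cannot fix that split uniquely, so keep densities and volume fractions plausible and check against ICP on a washed parallel pellet.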